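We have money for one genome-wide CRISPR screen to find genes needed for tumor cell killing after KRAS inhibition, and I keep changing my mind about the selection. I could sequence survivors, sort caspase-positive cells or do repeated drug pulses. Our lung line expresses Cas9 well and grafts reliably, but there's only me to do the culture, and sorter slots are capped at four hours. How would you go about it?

I'd sequence survivors after two or three drug pulses, with a vehicle arm alongside. Knockouts that escape killing become enriched, which is the most forgiving kind of screen for one person, and repeated rounds amplify modest protection. Caspase sorting measures death more directly, but four hours gives you only tens of millions of cells, with a small, fragile fraction positive at any moment.

First spend two weeks confirming that the line really dies, because KRAS inhibitors often just arrest cells. Use counts and annexin V to find an on-target dose that kills about 70 to 80% in three to five days, and check that phospho-ERK falls. Include a few Matrigel wells, comparing drug with vehicle by live/dead and cleaved caspase-3 staining in the intact gel. Lung tumor cells that only arrest on plastic can die in 3D and in tumors, though that applies to p53 restoration and may not hold for your drug or line. If death appears only in Matrigel, screen there with a focused library, since genome-wide coverage in gel is too much for one person. If you only get arrest in both formats, switch lines or add a relevant partner such as a SHP2 inhibitor, accepting that you're then screening the combination.

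If the cells die on plastic, use a compact library such as Brunello, with about 77,000 guides. For 500-fold coverage, infect about 130 million cells at 30% transduction, select with puromycin, and allow seven to ten days for editing. Freeze a baseline pellet and spare library cells, then run two replicates per arm, keeping at least 40 million cells at each vehicle passage. Start the drug arms nearer 80 million, let them recover between pulses, and carry all survivors forward where you can. Multilayer flasks will save your evenings.

Bank a pellet after each recovery, so you have an earlier sample if a few clones take over. Amplify enough DNA to preserve coverage, roughly 250 µg per sample, sequence to about 500 reads per guide, and compare drug with vehicle in MAGeCK.

The catch is that survivors include cells that keep proliferating as well as those that can't die. Keep some money for a small library of the top 100 to 200 genes, where caspase sorting fits easily into one slot and separates the two. That is also the library to graft, since engraftment would bottleneck a genome-wide pool. If the full culture load proves too much, use a two-guide-per-gene library before cutting replicates.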